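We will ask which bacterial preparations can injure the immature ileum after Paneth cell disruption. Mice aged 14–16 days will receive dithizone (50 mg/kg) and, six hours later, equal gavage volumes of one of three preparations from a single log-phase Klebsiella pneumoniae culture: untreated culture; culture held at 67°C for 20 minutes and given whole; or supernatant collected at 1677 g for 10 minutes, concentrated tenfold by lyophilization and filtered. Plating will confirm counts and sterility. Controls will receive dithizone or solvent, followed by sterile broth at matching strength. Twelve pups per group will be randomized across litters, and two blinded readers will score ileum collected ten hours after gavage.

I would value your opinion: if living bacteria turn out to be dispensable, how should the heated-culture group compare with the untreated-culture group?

If living bacteria are dispensable, the heated culture should produce about as much ileal injury as the untreated culture, and both groups should score clearly above the controls given dithizone and sterile broth.

The two preparations come from one culture and are given in equal volumes. Since the heated sample is given whole, those pups receive the same bacterial mass and the same surrounding medium, including anything that leaks from the cells as they die. If this material is enough to injure an ileum with disrupted Paneth cells, loss of viability should make little difference.

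I considered whether the heated group might receive less lipopolysaccharide, which would confuse viability with the dose of an inflammatory component. That would require the treatment either to destroy it or to remove it. Lipopolysaccharide withstands far harsher conditions than 67°C for 20 minutes, and even ordinary autoclaving does not reliably inactivate it. Heating may release some from the outer membrane, but nothing is washed away or discarded, so the amount gavaged is essentially unchanged. Centrifugation and filtration do remove cell-bound lipopolysaccharide, but those steps apply only to the supernatant, which asks the separate question of whether released products are sufficient. They have no bearing on the comparison between heated and untreated culture.

The design is well suited to that comparison. Plating will establish that the heated preparation is sterile, the broth controls will show how much injury dithizone causes without bacterial material, and randomization across litters with blinded reading guards against litter effects and scoring bias. I would report the difference between the two culture groups with its confidence interval. Similar, clearly raised scores would support the conclusion that bacteria need not be alive to cause this injury.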